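A test that registers only drastic outcomes overlooks whatever stops short of them. In young adult worms expressing the Alzheimer's risk protein APOE4, egg laying fails, yet counting dead neurons or broken axons misses the damage. The failure tracks kinked axons, which accumulate for unknown reasons. The count demands destruction when the question concerns harm.

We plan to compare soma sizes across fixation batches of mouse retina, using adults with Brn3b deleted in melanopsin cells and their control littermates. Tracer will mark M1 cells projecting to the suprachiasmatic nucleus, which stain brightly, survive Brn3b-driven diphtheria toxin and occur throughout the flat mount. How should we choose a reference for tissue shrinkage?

The traced cells look independent of Brn3b, but only by a life-or-death test, which passes over anything milder. Like the worm neurons, they can be alive and still affected. They express some Brn3b, and probably make too little toxin to die. Deletion shrinks them, as it does the higher-expressing M2 and M4 cells, and weakens the entrainment to light that they support. Scaling to them would understate the knockout's effect.

1. Take the shrinkage correction from each retina's dimensions before and after fixation.
2. Include both genotypes in every batch.
3. Measure Brn3b in traced control cells by fluorescent in situ hybridization, subtracting background and checking specificity in knockouts.
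4. Analyze traced M1 cells as an affected group, matching retinal regions, because ventral cells express more and change more.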